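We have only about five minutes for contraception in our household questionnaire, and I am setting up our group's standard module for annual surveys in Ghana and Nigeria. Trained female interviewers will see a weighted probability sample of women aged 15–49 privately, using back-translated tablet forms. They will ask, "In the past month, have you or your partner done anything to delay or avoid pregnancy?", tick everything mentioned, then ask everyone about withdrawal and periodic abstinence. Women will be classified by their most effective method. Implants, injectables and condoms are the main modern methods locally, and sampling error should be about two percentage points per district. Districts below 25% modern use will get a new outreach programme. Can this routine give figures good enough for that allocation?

The allocation depends on placing districts correctly around 25%, so the main concern is any error that consistently pushes the estimate one way. Weighted probability sampling addresses selection, while private interviews with trained women reduce concealment about as far as a short survey can. Sampling error of two points will make some borderline decisions uncertain, but any cutoff has that problem, and it favours neither direction.

Traditional methods are easily overlooked, but the direct prompts cover them. They also cannot displace a reported modern method, because women are classified by their most effective one. What matters is therefore whether modern methods get reported in the first place, and that rests almost entirely on the opening question.

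That question asks whether the couple has "done anything" in the past month. A woman who used condoms last week can readily say yes. A woman whose implant was inserted last year, or whose three-monthly injection was eight weeks ago, is protected but may reasonably say no, because she took no action that month. Some will understand the intended meaning, but the wording does not ensure it. Back-translation would faithfully preserve the ambiguity, and ticking everything mentioned cannot capture what goes unmentioned. The follow-up prompts would not recover these women either, since they name only withdrawal and periodic abstinence.

The size of this loss is unmeasured, but it affects two of the three main local methods. Suppose a district has 30% modern use, with 20 points coming from implants and injectables. If a third of those users said no, the estimate would be about 23%, and the district would wrongly qualify. That shift is over three times the stated sampling error, and neither larger samples nor annual repetition would remove it. It would also vary with method mix, so adjusting the threshold would not fix it. Naming the methods should take only about another minute.

I would not base the allocation on the module as written. Change the opening to "Are you or your partner currently doing something or using any method to delay or avoid pregnancy?", then prompt every woman by name for each modern method, including an implant now in place and an injection still in effect. With that revision, the routine should be adequate.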